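What does a screen miss when it accepts only obvious positives?

When gut bacteria are captured with a sugar-binding protein, analysts may exclude any species undetected in the starting sample. Real binders are lost this way, because some are too rare to detect until the capture concentrates them.

When vaccine antigens are fused to self-assembling peptides, developers may advance only those forming measurable particles. Yet an apparently unassembled fusion can provoke strong antibody responses, possibly by assembling weakly in tissue. Both screens demand something that some true positives lack.

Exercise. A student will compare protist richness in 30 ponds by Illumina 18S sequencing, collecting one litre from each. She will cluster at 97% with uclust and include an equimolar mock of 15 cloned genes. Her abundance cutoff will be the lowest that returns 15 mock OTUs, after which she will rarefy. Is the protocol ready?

Solution. Her pass mark comes entirely from plentiful sequences, so nothing warns her when it excludes real but faint ones. Scarce protists correspond to the rare binders and unassembled fusions. Ponds with many of them will probably look too poor, although this is an extrapolation from bacterial 16S and needs checking.

She should revise the protocol so that the mock's count does not drive the cutoff upwards. She can remove OTUs totalling one or two reads, then trial the 16S convention of 0.005% of all reads. Listing each pond's OTUs at several cutoffs should reveal whether credible, locally abundant protists are being removed, in which case she should go lower. If the mock remains several times too rich, she should look for chimeras and cross-contamination and rerun with UPARSE, mothur or a denoiser, since uclust can leave hundreds of false OTUs in 16S data.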